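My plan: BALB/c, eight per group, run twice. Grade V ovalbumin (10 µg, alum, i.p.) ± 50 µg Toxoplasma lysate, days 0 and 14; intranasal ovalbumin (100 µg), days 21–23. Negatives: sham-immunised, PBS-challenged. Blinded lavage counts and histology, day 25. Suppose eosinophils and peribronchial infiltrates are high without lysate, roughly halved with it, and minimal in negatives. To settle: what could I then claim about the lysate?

The claim rests on comparing the two sensitised groups, which receive the same ovalbumin, alum and airway challenge and differ only in the lysate. The negatives show what an uninflamed lung looks like.

Since the negatives receive PBS, could intranasal ovalbumin be causing inflammation by itself? Grade V ovalbumin can carry endotoxin, but that mainly recruits neutrophils. Substantial eosinophilia needs a primed Th2 response, and the four days between first challenge and sampling are too short for naive mice to develop much of one. Any direct irritation is also shared by both sensitised groups. Ovalbumin-challenged negatives might have a slightly higher baseline, but that would not remove the difference between mice with and without lysate, so the present controls serve this question.

Blinded lavage counts and histology give complementary evidence, showing fewer cells in both the airspaces and the surrounding tissue. I'll compare absolute eosinophil numbers and histology scores with the mouse as the unit, accounting for run and checking that both runs agree. Because the lysate is given with the sensitising doses, the finding concerns prevention, and these readouts do not identify a mechanism.

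With that result in both runs, I could claim that Toxoplasma lysate given during sensitisation attenuates ovalbumin-induced allergic airway inflammation in BALB/c mice, roughly halving airway eosinophilia and peribronchial infiltration.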